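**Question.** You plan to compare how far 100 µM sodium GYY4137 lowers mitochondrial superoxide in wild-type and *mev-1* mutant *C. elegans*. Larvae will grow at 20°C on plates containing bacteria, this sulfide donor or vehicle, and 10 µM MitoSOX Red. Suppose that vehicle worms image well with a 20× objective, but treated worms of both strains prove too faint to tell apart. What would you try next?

**Model answer.** The design assumes that adding equal amounts of something leaves equal amounts available to generate signal. A treatment that changes that supply will masquerade as a change in the process measured, or conceal one. In chromosome-binding experiments, for example, degrading a cofactor can raise production of an introduced protein despite equal doses of inducer, and the surplus possibly hides weaker binding.

Here the supply is working MitoSOX, which spends days beside the donor. A shortage would suggest that superoxide had nearly vanished in both strains and erase any difference between them. Longer camera exposures would not repair that.

GYY4137 can indeed quench MitoSOX on shared plates at these doses, though the evidence is thin and the reaction unidentified. I would test the pair without worms, on agar and in buffer with a superoxide source, looking for lower background-subtracted signal with donor. Next I would pilot growth without dye, three M9 washes, and staining on donor-free plates with 10 µM MitoSOX. Because the donor's effects may fade, I would use the shortest staining time that puts vehicle worms clearly above autofluorescence.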